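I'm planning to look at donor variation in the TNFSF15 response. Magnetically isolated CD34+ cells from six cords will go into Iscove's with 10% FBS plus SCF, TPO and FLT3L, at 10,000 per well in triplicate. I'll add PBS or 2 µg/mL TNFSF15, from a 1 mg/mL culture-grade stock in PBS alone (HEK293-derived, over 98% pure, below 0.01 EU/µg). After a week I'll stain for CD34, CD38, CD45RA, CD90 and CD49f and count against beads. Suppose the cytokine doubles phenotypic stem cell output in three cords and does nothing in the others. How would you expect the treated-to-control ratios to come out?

The PBS control matches the solvent but not anything co-purified with the protein, so the amounts matter. The stock is diluted 500-fold, adding 0.2% PBS and less than 0.02 EU/mL endotoxin, roughly 2 pg/mL. Progenitors and residual monocytes can sense endotoxin, but this is no more than 10% serum commonly contributes and is very unlikely to double output. Other proteins could total up to 40 ng/mL, but these would mostly be assorted host proteins and product fragments. One would have to be a potent haematopoietic factor, effective on top of serum and three cytokines, which is improbable.

The marker panel was established on fresh cord blood and relies on those markers tracking stem cell function. Culture loosens that link: CD38 depends on retinoids and medium composition, and CD90 and CD49f become less specific. That would matter for a claim about engraftment, but the stated outcome is phenotypic output, measured with the same gates in equally cultured cells. Bead counting also prevents a change in total expansion from being confused with a change in the absolute number of gated cells.

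The method also needs enough rare cells to count. As a rough estimate, 10,000 cells might become 100,000 or more in a week, with a few tenths of a percent to a few percent in the final gate. Acquiring even 100 to 200 such events per well gives a counting error of about 7 to 10%, small beside a doubling. Differences in starting stem cell content largely cancel because each cord is compared with its own control.

The treated-to-control ratios should therefore come out near 2 in the three responsive cords and near 1 in the other three, with scatter of roughly 15 to 25%. The pooled mean would be about 1.5 (geometric mean 1.4), which describes neither group, so the ratios are best shown cord by cord.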